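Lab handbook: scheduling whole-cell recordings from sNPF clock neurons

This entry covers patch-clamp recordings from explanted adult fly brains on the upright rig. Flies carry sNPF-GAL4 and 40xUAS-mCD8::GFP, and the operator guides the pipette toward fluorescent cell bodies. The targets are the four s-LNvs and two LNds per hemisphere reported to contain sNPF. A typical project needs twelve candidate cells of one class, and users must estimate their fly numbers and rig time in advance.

1. Assume that most hemispheres will offer no visible target. Expect roughly zero labeled s-LNvs or LNds in females and under 0.5 of each per hemisphere in males. The driver can be bright elsewhere while missing these peptide-containing cells. This holds even after antibody staining of the 40xUAS reporter, so live fluorescence is unlikely to do better.

2. Check fixed brains before reserving the rig. Collect each sex around ZT20, identify clock neurons with Timeless and PDF, and score GFP inside them. The guidance above rests on little data from a single line, and neither a sex difference nor total absence is certain.

3. Inspect the mushroom bodies. Their labeling shows that the cross and stain succeeded, which saves you from troubleshooting a sound preparation with dark clock cells.

4. Calculate the booking from your own counts. For k candidates, allow k/(2rf) brains, where r is positives per hemisphere and f is the usable fraction of hemispheres. If r is 0.3 and f is 0.5, twelve s-LNvs take forty brains, whereas the peptide map implies three. Allow more for dim live signal and failed seals.

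5. Change drivers when r is near zero. PDF-GAL4 reliably marks the PDF-positive s-LNvs. Other sNPF insertions or knock-ins may work, but each needs its own counts. Confirm recorded cells by dye filling and staining, because a nearby green neuron may not be a clock cell.

6. Test any GAL80 on a dependable driver, such as PDF-GAL80 on PDF-GAL4. Darkness in cells that were already dark cannot demonstrate repression.

7. Log animals, hemispheres, identified cells and positives so the next user can plan. If n brains show none, record 1 − 0.05^(1/n) as the 95% upper limit on the fraction of brains with labeling, which is 26% for ten. Describe the cells as undetectably labeled, since they may still contain sNPF.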